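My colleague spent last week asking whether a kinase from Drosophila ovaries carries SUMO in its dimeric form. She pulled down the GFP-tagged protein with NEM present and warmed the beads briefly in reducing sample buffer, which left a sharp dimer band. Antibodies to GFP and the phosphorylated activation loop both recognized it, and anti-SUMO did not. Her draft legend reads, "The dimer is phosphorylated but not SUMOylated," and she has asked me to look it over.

Probing the intact dimer is the customary test, but it can miss SUMO entirely, because SDS-resistant assemblies can conceal epitopes even after transfer. Her two positive blots offer no reassurance, as one site can be exposed while another is buried. The evidence for this effect is limited, so she should test it on her kinase by separating the subunits.

I would split a fresh pull-down equally, keep one share as her usual preparation, and heat the others in reducing 2× SDS loading buffer for much longer. No duration is established, though 5, 15, 30 and 60 minutes at 95°C make a reasonable first series. She should take the earliest point at which nearly all the GFP signal has moved from dimer into monomer.

That sample and her usual preparation then go side by side for GFP and SUMO blots. She is looking for a newly visible band, recognized by both antibodies and sensitive to SUMO protease, about 15–20 kDa above the monomer per SUMO. She can report SUMO as undetected only if the released monomers stay blank while a positive control works.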